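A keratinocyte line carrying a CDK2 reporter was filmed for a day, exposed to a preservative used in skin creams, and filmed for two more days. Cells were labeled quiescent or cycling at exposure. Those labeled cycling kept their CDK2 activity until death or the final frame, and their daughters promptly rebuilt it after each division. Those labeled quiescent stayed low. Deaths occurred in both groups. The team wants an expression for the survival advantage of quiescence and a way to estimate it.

The telling detail is that the cycling cells and their daughters stayed active after exposure. A derivation shows why this makes the ordinary two-group comparison correct.

First, consider how deaths are generated. A lineage that starts quiescent survives to the last frame with probability Q. One that starts cycling may be driven into quiescence, with probability f, and then survives with probability C. Otherwise it keeps cycling and survives with probability P. The advantage of interest is Q − P.

Second, add the two routes open to an initially cycling lineage. Its probability of survival is

S = fC + (1 − f)P.

Third, subtract to obtain the difference between the starting labels:

Q − S = (Q − P) − f(C − P).

Fourth, suppose that newly quiescent cells fare like those already resting, so that C = Q. Then

Q − S = (1 − f)(Q − P).

When a stress converts many cells, the starting labels therefore understate the advantage, and converters must be analyzed separately.

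Fifth, insert what these movies show. No cycling lineage lost activity or produced quiescent daughters, so f = 0. Hence S = P, and the difference between the labels is Q − P itself, whatever C might be. There is no third class to separate.

Sixth, estimate the two probabilities as usual. Count each cell present at exposure as one lineage, end it when its last member dies, and censor lineages that are lost or still alive at the end. Within each group, multiply (1 − d/n) over successive death times, where d lineages die out of n at risk. Subtract these Kaplan–Meier estimates at 48 hours, and give a confidence interval that reflects replicate cultures. Since division gives a lineage extra chances to survive, check the result with each cell's weight halved at division.

The team can report this difference directly. A narrow interval around zero would indicate little advantage over these two days.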